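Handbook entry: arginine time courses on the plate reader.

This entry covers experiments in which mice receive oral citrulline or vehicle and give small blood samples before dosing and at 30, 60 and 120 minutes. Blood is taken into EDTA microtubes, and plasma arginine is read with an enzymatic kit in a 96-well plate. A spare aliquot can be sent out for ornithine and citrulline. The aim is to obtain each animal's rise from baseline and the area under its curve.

The usual habit is to ice the tubes and spin them after the final time point, but this leaves the baseline blood waiting two hours. That can be enough to bring mouse plasma arginine below 20 µM and ornithine above 150 µM, probably through arginase, despite EDTA and a clean draw. Early samples wait longest, so handling alone could create an apparent rise.

1. Place a microcentrifuge beside the cages, and stagger dosing or assign a second operator, so that bleeding never delays processing.
2. Spin every tube immediately. This is the most important step, because chilling cannot be trusted to stop the loss.
3. Transfer the plasma, quick-freeze it and store it at −80°C. Log draw and freezing times so that late tubes can be traced.
4. Deproteinize promptly on thawing by a method compatible with the kit. Plasma contains arginase, which could act during plate setup.
5. Validate any unavoidable delay beforehand, since evidence for the loss is preliminary and its time course is unknown. Split blood from several mice per arm between immediate spinning and the longest hold. Allow the delay only if its effect is small compared with the expected response.
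6. Check single samples before averaging curves, and send out the spare aliquot when arginine is unexpectedly low. Ornithine far above arginine, with their sum roughly preserved, points to conversion. In undosed chow-fed mice, arginine/(ornithine + citrulline) is about 0.8 and can fall below 0.1 with the artifact. Citrulline dosing itself changes this ratio.
7. Measure alanine aminotransferase and arginase activity if liver injury is possible, because extra plasma arginase could bias one arm more. Normal results do not certify preservation.
8. Repeat important time courses whose blood was held. Such values cannot be reported as circulating concentrations without validation against promptly processed samples, and uneven losses rule out a standard correction.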